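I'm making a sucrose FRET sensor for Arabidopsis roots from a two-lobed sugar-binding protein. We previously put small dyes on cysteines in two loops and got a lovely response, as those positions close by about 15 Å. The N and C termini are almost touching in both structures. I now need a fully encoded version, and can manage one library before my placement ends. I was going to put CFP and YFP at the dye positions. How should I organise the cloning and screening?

**Best answer**

I would use your one library on the termini. A loop that accepts a dye may not accept a 27 kDa protein, and two such insertions can disrupt folding or closure.

Your termini don't need to separate. In E = 1/[1 + (r/R0)^6], r is the fluorophore separation, but R0^6 scales with the orientation factor κ², which runs from 0 to 4. Tightly attached fluorescent proteins can therefore report a twist.

1. Clone donor–linker–intact binding protein–linker–acceptor, with swappable fluorophore cassettes.
2. Make every combination of native and circularly permuted donors and acceptors. Five of each gives 25 constructs. Permutation changes the angle at which the chromophore is held, and you can't reliably guess the winners, so don't trim this step.
3. Collect full emission spectra at low and high sucrose, exciting the donor. Include an established sensor as a control if you have one.
4. Keep clones in which one peak reproducibly rises as the other falls. Sucrose may either raise or lower FRET. Discard large brightness changes that lack this pattern.
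5. Vary each linker of your best clones independently over three, five and seven residues. Rigid polyproline linkers are a low priority.
6. Measure donor lifetime and calculate E = 1 − τ(sensor)/τ(donor alone). Check that it recovers when sucrose is removed. The shift may be only a couple of tenths of a nanosecond.
7. Titrate purified sensor with sucrose, related sugars and mixtures, since fusion can alter selectivity.
8. Recalibrate in the root compartment you will image, where affinity and signal range may differ.

The preference for termini rests on limited evidence, and both reasons I gave are likely rather than proven. Your spectra will tell you whether it holds here. If nothing responds, or your protein needs free termini, move to exposed loops away from the pocket.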